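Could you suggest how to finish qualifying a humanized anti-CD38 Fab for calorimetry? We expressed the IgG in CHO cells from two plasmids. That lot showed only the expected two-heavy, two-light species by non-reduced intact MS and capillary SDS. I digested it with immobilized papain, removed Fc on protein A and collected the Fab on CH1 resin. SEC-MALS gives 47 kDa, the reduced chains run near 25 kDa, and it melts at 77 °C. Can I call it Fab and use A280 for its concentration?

Yes, you can, after the ordinary checks on a digest.

Results like yours are ambiguous when Fab is made by co-expressing Fd and light chains. Some humanized heavy chains pair with themselves, escape retention by BiP and are secreted. The resulting Fd dimer resembles Fab in CH1 binding, size, gel pattern and melting temperature, so pairing has to be measured directly.

Your fragment, however, was cut from an IgG lot whose composition was already verified. A heavy-chain homodimer would have appeared there at about 100 kDa, well separated from the 150 kDa antibody. Papain cleaves the hinge and leaves each arm with the light chain it already had. You therefore need no heavy-chain-only transfection or change in plasmid ratio, and can proceed as follows.

1. Inspect a well-loaded non-reduced gel for undigested IgG near 150 kDa and partial digestion products near 100 kDa. Bivalent material would distort the apparent stoichiometry.

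2. Confirm that Fc is gone with an anti-Fc blot or immunoassay. Your two columns should have removed it, but its size is too close to that of Fab for SEC to tell you.

3. If you see aggregates or larger fragments, polish by preparative SEC and pool the center of the Fab peak.

4. Dialyze the Fab and CD38 against the same batch of buffer, because mismatched buffers produce heats of dilution. Save the dialysate.

5. Measure A280 against that dialysate. Divide by the path length and the molar extinction coefficient calculated for the light chain plus the cleaved heavy-chain fragment to obtain the molar concentration.

6. Run the titration along with a control injection series into buffer. Subtract the dilution heats and fit a single-site model.

Describe the material as papain-derived Fab, and keep the parent lot's analytical records with your calorimetry data.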